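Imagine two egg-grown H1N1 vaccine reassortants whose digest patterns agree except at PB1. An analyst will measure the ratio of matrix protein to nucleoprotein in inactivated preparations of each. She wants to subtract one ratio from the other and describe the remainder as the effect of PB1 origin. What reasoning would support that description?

Simple subtraction treats PB1 as the sole difference, which digests cannot establish. Nearly all such stocks carry amino acid changes, and some occasionally prove to contain both parents' PB1. The remainder therefore combines any effects of segment origin, mutations and mixture.

To isolate the first, account for the other two. Sequence all eight segments of the measured passages against the actual parents, reading the traces for paired alleles. Because sibling clones inherit the same mutations, also measure independently derived, sequenced clones. Call the remainder a PB1 effect only if it follows PB1 across those verified clones.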